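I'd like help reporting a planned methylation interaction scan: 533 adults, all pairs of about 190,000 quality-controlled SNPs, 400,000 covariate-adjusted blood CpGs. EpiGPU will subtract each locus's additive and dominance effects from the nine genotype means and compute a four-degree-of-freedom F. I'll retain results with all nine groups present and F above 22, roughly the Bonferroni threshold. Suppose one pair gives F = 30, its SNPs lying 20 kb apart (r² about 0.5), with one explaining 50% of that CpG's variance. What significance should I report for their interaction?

Subtracting each locus's additive and dominance effects from the nine genotype means isolates the interaction only when the two loci are independent. In that case, each marginal effect contains nothing from the other SNP. When the loci are correlated, the marginal effects overlap, the shared part is subtracted twice, and the leftover pattern is counted as interaction. The shortcut works well for unlinked pairs, but its error grows with both the correlation and the size of the main effects.

Your pair is a bad case on both counts. If one SNP explains 50% of the variance and r² is about 0.5, the other will appear to explain roughly 25% just by tagging it. Subtracting that borrowed effect leaves a spurious pattern of comparable size. In 533 people, this can produce an F in the tens with no interaction at all. Requiring all nine groups does not fix it, and neither does the Bonferroni threshold, because the error is systematic.

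You therefore shouldn't report any interaction significance from this F. Read against 4 and 524 degrees of freedom, 30 would give a p-value of roughly 10^−22, but the statistic does not follow that distribution here.

Refit the pair by ordinary least squares, comparing a model containing both SNPs' additive and dominance terms together against the full nine-genotype model. Report that exact four-degree-of-freedom test, with the group counts, against your scan-wide threshold of about 7 × 10^−18. Do the same for the other retained pairs. The exact value can't be recovered from the figures given, but it may well be unremarkable. If it survives, condition on the strongest local sequenced or imputed variants, since two nearby SNPs can jointly tag a single additive one.

For now, describe this as a strong genetic effect on methylation, with a screening hit whose interaction is unconfirmed.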